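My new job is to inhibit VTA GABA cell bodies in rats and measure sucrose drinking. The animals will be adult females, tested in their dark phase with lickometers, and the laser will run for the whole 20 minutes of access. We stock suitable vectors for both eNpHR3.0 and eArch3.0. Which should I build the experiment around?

The design treats twenty minutes of input as twenty minutes of effect. But suppression can loosen while whatever imposes it stays in place. In the microbe Schizochytrium, a permanently installed silencing RNA represses its gene less as cultures age, possibly for want of an amplifying enzyme. My equivalent would be firing that creeps back under the laser. Total licks would look nearly normal, and I'd wrongly dismiss these neurons.

That reasoning doesn't pick an opsin, but experience in mice offers a lead. There, eNpHR3.0 can inhibit these cells for half an hour at about 10 mW, whereas eArch3.0 can flag within a minute. The cause is unknown and labs don't all agree, so in rats this is only a suspicion.

I'll start with eNpHR3.0 at that power and record pilot animals for the full 20 minutes, since short pulses show only responsiveness. I'll compare lit with unlit firing during matched behavior, in seconds at first and then minutes, and commit the cohort only if suppression holds to the end.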